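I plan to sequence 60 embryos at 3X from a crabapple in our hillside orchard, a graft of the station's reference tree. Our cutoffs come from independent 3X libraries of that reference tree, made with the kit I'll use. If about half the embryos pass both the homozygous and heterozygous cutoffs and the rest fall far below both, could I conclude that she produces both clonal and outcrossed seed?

You are judging one tree's offspring by a threshold set on another, and thresholds can reject real cases unlike those used to set them. Protein chemists who require amyloids to dissolve on boiling, as familiar ones do, miss the toughest kinds. In apple, some genotypes inexplicably disagree with their own DNA at low coverage, so their clones look outcrossed under a relative's cutoff, even with ploidy, depth and kit matched.

That requires a difference in genotype between the mother and the calibration material, and a graft has the genotype of its source. Your cutoffs already rest on her own shallow replicates. Apply them as planned, reporting embryos that pass both as probable clones and those far below both as outcrossed.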